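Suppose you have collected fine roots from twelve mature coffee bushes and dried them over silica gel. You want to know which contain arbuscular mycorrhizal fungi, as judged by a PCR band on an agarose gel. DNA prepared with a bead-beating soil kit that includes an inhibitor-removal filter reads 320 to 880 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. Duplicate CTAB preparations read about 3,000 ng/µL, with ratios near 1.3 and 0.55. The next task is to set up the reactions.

Keep the kit extracts and let a trial PCR decide whether they are usable. Rejecting them for their ratios would probably waste good template. Coffee roots are rich in phenolics, and compounds that absorb ultraviolet light do not necessarily inhibit polymerase once diluted. A short, multicopy target also needs very little DNA. Expect the kit extracts to amplify, even if their genomic DNA looks diffuse on a gel. The CTAB extracts may fail despite their slightly better ratios.

1. For any further samples, grind about 250 mg of roots in liquid nitrogen and use the same kit, adding buffer if the tissue soaks it up.
2. Divide each reading by 20 to obtain the dilution factor for a nominal 20 ng/µL. An extract reading 600 ng/µL is diluted 30-fold, or 2 µL into 58 µL of water. The reading probably overstates the DNA, but dilutions of roughly 10- to 50-fold generally leave enough.
3. Put 2 µL into a 25 µL Taq reaction with 1 µM each of primers AMV4.5NF and AMDGR. Include a no-template control.
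4. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
5. Accept extracts giving a distinct band near 300 bp while the control stays blank. Faint, much smaller products are probably primer dimers.
6. If an extract fails, try both more and less template, and spike a reaction with amplifiable DNA. A suppressed spike indicates inhibition, whereas a successful one points to too little target.

Predigestion with proteinase K and β-mercaptoethanol improves the ratios, but roughly doubles extraction time and has not been shown to improve detection.

The evidence for this approach is limited and covers only band presence in colonised roots. Weakly colonised roots, quantitative PCR, long amplicons and community sequencing need their own checks. Sequence a band to confirm its identity.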